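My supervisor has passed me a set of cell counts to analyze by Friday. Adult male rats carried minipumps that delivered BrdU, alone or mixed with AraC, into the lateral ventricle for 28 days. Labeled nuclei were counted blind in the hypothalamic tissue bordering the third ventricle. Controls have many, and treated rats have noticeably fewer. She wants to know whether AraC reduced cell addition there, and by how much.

Both drugs act mainly on periventricular progenitors when infused this way. That would worry me for a lateral target such as the medial amygdala, which would need systemic BrdU and separate proof of suppression. These counts come from beside the third ventricle, however, and the controls labeled well, so the ordinary reading holds.

I will use one count per rat, calculate 1 − (mean AraC count ÷ mean control count), and report it with a confidence interval as the reduction in new cells there.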